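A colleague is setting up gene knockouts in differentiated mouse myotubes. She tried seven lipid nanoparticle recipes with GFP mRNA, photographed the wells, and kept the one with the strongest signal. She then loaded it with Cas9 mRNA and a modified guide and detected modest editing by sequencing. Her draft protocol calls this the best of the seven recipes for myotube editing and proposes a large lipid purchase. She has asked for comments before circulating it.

The work shows that this recipe edits, but calling it the best requires editing data from the other six. They were eliminated on delivery of one short transcript. With a much longer mRNA and a guide aboard, a recipe that looked several times weaker can come out ahead. Sequencing only the GFP winner cannot detect this.

She should restore every candidate that delivered without clear toxicity and make small batches containing Cas9 mRNA and her guide at a 1:1 mass ratio. A starting dose to adapt for myotubes is 125 ng total RNA per 20,000 plated cells in 100 µL. Each recipe needs at least three wells at that dose and three at a lower one. She should sequence them together, at about two weeks if the cultures last, and compare ratios of mean indel fractions alongside survival.

The purchase should follow confirmation with new particles and newly differentiated cells. Her original choice may hold, since the limited evidence for reversals comes from neurons, but the photographs cannot establish that.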